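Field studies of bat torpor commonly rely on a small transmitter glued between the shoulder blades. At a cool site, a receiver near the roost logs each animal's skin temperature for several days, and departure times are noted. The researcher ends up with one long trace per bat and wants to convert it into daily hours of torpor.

Each trace mixes warm and cold readings. Cold spells can last days, and skin may still be cool at emergence. Both the mode and the pre-emergence reading can therefore be cold, and cutoffs set beneath them hide torpor.

Sorting all of a bat's readings puts the warm ones on top, whenever they occurred. If they make up more than a fifth, the 80th percentile lands among them. Allowing for normal fluctuation gives:

Cutoff = individual 80th percentile − 3°C.

Neither constant is physiologically validated. Plot every trace to confirm that the percentile lies among truly warm readings.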